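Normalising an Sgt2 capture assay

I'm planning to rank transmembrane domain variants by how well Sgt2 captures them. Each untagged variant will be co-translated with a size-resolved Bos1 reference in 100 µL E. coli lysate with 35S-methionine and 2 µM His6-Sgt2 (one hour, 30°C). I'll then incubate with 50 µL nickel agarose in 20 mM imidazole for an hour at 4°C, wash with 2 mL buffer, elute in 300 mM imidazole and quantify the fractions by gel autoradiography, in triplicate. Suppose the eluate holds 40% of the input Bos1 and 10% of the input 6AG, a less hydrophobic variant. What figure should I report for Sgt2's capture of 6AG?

Let's write down 10% divided by 40%, which is 0.25, and ask what cancels. Each band is compared with its own input, so translation yield and methionine content drop out. Both substrates share one tube and one pool of Sgt2, so incomplete recovery of Sgt2 drops out too. At 2 µM, Sgt2 should also exceed typical radiolabelled translation yields, limiting competition.

Background would not cancel, because it adds to the signal. If both substrates had a 2% background, we would get 8/38, or 21%, and it would take about 5% to bring us down to 14%. How much is likely? We wash with 40 bed volumes, which should leave negligible liquid carry-over. The substrates are untagged, binding takes place in 20 mM imidazole, and imidazole elution favours nickel-bound material over hydrophobically stuck protein. The less hydrophobic 6AG should also be no stickier than Bos1. Background is therefore unlikely to account for much of the 10%, though a sample without Sgt2 would set the floor for still weaker variants.

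Dissociation would not cancel either, if 6AG leaves Sgt2 faster during washing. Cold handling limits that loss, and it would reflect weaker binding, so it should preserve our ranking. It does mean that we are measuring complex that forms and survives isolation, which cannot be read as an affinity.

We should report 6AG capture as 0.25 relative to Bos1, or 25% of the reference, calculated within each reaction and then averaged. The raw recoveries of 10% and 40% belong alongside it.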